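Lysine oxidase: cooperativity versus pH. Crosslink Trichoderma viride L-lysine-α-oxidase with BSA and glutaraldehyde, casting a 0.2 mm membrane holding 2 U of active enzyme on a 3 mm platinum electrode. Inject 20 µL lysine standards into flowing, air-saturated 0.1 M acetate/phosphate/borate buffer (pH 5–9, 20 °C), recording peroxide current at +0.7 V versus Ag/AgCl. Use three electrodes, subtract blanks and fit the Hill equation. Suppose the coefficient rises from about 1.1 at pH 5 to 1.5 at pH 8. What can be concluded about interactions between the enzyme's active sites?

I first need to know whether this current reports the enzyme's kinetics. A membrane 3 mm across and 0.2 mm thick has a volume of about 1.4 µL, so 2 U gives a capacity of roughly 24 mM lysine per second. With a Km of the order of 0.1 mM or less, lysine at low concentration is consumed within milliseconds, whereas diffusion across the membrane takes roughly a minute or two. Even after losing most of that activity, the membrane would be strongly diffusion-limited.

The response will therefore stay nearly proportional to lysine until something else runs out. Air-saturated buffer holds only about 0.28 mM oxygen, so oxygen supply probably sets the ceiling. A straight rise followed by an abrupt plateau is sharper than a hyperbola, and a Hill fit accommodates it with a coefficient above one. That can readily give 1.5 with completely independent sites.

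Would the distortion cancel across pH? I don't think so, because activity changes with pH. A slower enzyme at pH 5 gives a more rounded curve, while a faster one at pH 8 gives a sharper transport-limited bend, which is the supposed trend. All three electrodes would share this effect.

I can conclude only that the sensor's response shape depends on pH, most likely through lysine and oxygen transport, and nothing about interactions between sites. To test cooperativity, I would measure initial rates with dilute soluble enzyme at controlled oxygen, or use much thinner, lightly loaded membranes until the coefficient stops depending on loading.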